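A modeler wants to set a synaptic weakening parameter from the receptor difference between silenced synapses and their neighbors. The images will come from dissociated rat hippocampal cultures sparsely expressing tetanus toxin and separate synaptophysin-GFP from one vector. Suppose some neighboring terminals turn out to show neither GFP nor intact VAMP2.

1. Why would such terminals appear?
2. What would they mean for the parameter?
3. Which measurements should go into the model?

1. In these cultures, many terminals lacking intact VAMP2 have no visible GFP. The reason is unsettled. Toxin may act where reporter is undetectable, or the terminals may be immature, badly stained or using another VAMP isoform.

2. Any silenced terminals counted as active reduce a real receptor difference, so the model would underestimate weakening.

3. Reporter-only sister cultures supply toxin-free controls, a prudent choice still awaiting direct comparison with neighbors. Match infection and imaging ages, and fit the parameter to the difference between GFP-positive synapses in the two culture types.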